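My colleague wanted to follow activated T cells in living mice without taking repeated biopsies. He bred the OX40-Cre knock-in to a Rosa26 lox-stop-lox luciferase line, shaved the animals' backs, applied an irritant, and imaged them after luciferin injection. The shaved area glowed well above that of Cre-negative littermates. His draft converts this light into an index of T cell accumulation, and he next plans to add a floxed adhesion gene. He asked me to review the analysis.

The light cannot yet be assigned to T cells. This driver recombines extensively in healthy epidermis and hair follicles, so keratinocytes will make luciferase right beneath the camera. Cre-negative littermates lack both sources and cannot separate them. Subtracting a baseline is also unsafe, because irritation can thicken the epidermis.

He should first examine reporter expression in skin sections from untreated Cre-positive mice. Staining for OX40 will not do, since recombined skin can be negative.

For the imaging itself, he should transplant Cre-positive reporter marrow into irradiated, congenically marked, Cre-negative hosts, wait eight to twelve weeks, and confirm chimerism before applying the irritant. Transferring purified T cells would also exclude other marrow-derived cells. Wild-type marrow in Cre-positive reporter hosts would reveal the host signal, including that from any surviving T cells. This is worth measuring, because the recombined fraction of epidermis has not been quantified.

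The adhesion experiment needs Cre-negative hosts too. Intact floxed animals count as combined T cell and keratinocyte knockouts until he shows that his allele stays unrecombined in sorted keratinocytes.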